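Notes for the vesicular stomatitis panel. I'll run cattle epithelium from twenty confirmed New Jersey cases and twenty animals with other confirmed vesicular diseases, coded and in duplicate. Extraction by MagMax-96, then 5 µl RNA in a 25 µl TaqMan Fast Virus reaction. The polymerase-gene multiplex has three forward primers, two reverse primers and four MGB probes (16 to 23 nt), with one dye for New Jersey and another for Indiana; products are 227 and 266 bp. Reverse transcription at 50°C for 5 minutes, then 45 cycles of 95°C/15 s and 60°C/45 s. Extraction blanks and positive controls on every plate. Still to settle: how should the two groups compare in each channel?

The twenty New Jersey cases should amplify in the New Jersey channel, with agreeing duplicates, and stay negative in the Indiana channel. The twenty other-disease samples should be negative in both. Lesion epithelium is usually rich in virus, so most positives should cross threshold well before the final cycles.

Could nine oligonucleotides over 45 cycles produce false positives from cattle nucleic acid or another vesicular virus? That would need two primers to bind facing each other at an amplifiable distance, with a matching probe site between them. Primer dimers and stray products ordinarily give no TaqMan signal, and short MGB probes tolerate mismatches poorly at 60°C. Foot-and-mouth disease virus and the other usual cattle differentials are unrelated to vesiculoviruses and lack this polymerase target, so a chance match at all three sites is remote. The comparison group also tests this directly, since it contains both bovine tissue and those agents.

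With clean blanks and working positive controls, I expect clear separation in the New Jersey channel and flat Indiana traces for all forty animals.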